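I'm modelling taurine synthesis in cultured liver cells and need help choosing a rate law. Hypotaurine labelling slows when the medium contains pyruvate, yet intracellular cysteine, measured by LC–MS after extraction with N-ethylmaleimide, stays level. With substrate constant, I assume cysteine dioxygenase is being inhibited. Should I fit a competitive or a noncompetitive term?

Fit neither yet, because the substrate may have fallen. N-ethylmaleimide also captures cysteine that was reversibly bound to pyruvate, concealing any loss from the free pool. Re-extract fresh cultures in 80% methanol without it, and compare cysteine's irreversible triose phosphate conjugates, 1DC and 3GC, against labelled standards. If they decline while triose phosphates and conjugate export hold steady, reduced substrate could explain your slowdown. These surrogates are only lightly validated, so check their response to a cystine titration. They show relative change and cannot supply concentrations for your rate law.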